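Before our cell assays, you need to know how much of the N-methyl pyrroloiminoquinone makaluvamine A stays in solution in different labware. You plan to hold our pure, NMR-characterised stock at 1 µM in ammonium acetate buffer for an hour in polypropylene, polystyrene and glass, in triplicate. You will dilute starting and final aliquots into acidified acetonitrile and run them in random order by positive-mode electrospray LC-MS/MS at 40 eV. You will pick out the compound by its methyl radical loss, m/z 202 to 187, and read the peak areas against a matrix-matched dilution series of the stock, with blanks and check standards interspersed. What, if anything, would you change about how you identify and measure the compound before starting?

Start with what will be in the tubes: one pure compound, already identified by NMR, in a volatile buffer. The mass spectrometer only has to tell us how much remains, and at 1 µM I would expect ample signal even after dilution.

The transition deserves a thought, because the familiar advice against radical losses comes from ordinary protonated molecules, which prefer to shed closed-shell fragments. A conjugated iminoquinone can stabilise the unpaired electron, so losing methyl from m/z 202 to give 187 is chemically reasonable. Nor must 40 eV be the perfect energy, since samples and standards fragment under the same conditions.

Is methyl loss specific enough? In a sponge extract it might not be, because an isomeric makaluvamine could give the same pair of masses. Your stock removes that ambiguity. Something leaching from plastic would have to match both masses and the retention time, which is unlikely enough that a second transition would add little.

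Quinones can also be reduced during electrospray, moving some signal to a higher mass. However, a steady fraction lost that way cancels against standards in the same matrix. A changing fraction should show in your check standards, and random order keeps drift from masquerading as a difference between materials.

Could the standards themselves stick to their vials? Acid suppresses the charged sites on glass that attract cations, and acetonitrile weakens hydrophobic binding to plastic, so your diluent already addresses both routes. A falling peak area will not distinguish adsorption from decomposition, but you asked how much intact compound stays dissolved, and either loss properly counts against that.

I would therefore keep the identification and measurement exactly as planned. My one handling precaution is to take the starting aliquot as the solution is dispensed, before it touches the test vessels, so that rapid adsorption cannot hide in the baseline. I am confident this will reveal any practically important loss in this buffer, although I would not predict which material will perform best.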